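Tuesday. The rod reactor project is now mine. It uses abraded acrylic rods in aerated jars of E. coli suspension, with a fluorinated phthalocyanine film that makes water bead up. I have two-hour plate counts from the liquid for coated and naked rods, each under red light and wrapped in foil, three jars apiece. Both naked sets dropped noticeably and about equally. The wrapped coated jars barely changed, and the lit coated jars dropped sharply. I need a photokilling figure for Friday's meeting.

It is tempting to take the naked-rod loss off the headline number, but do the coated jars suffer that loss at all? The wrapped ones say they do not. Cells presumably cling to abraded acrylic, and the film hides it. Being water-repellent need not make the film sticky for bacteria. That subtraction would only shortchange the photokilling.

After confirming that temperature and aeration matched, I will work out log10(start/end) for every jar and average by group. Coated lit minus coated wrapped gives the light-dependent loss. From this I remove naked lit minus naked wrapped, which covers the lamp's own effect, provided the losses are independent.

Both the wrapped coated loss and the gap between naked sets are close to zero, so nearly the entire drop in the lit coated jars counts as photosensitization. The naked-rod loss gets its own line on the slide.

I only have liquid counts, for one strain in clean conditions. To exclude attachment triggered by light, I would have to recover cells from the rods, plate them and compare total survivors.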